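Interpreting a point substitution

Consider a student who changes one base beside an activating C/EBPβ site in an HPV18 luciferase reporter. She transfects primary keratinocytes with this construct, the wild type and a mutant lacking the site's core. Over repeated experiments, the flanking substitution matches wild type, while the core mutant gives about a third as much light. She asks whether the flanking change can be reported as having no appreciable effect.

An unchanged signal misleads when the host cannot activate through the site at all. This is the concern in C33A, where mutations that cost severalfold elsewhere may do almost nothing, possibly for want of the SWI/SNF ATPases BRM and BRG1. Even a response to overexpressed C/EBPβ would leave that doubt open.

Here, however, removing the core lowers activity in the very same keratinocytes. The cells evidently use the site, and a substitution that disabled it would have been visible. The student needs no new host and can apply a standard equivalence analysis.

She should calculate log2(substitution/wild type) from the normalized readings of each independent experiment, then obtain the mean and its 90% confidence interval. If the interval lies within her predefined margin, such as ±0.32 for 1.25-fold, she can report no appreciable effect on this reporter in these cells. That conclusion does not extend to intact viral genomes.

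Knowledge of which cells respond remains patchy, and laboratories differ, so verify your own cultures with a core mutant as she did.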